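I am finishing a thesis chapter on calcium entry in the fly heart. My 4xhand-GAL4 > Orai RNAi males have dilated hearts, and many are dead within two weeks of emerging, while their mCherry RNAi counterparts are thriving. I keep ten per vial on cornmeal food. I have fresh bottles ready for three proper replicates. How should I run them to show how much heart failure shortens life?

Clip both wings from every male on his day of eclosion, including the mCherry controls. Your driver is also active in the wing hearts, which probably explains why Orai knockdown with it damages wings. Such flies may get stuck and die early, a hazard your controls escape. Leaving wings on can make the deficit look roughly two and a half times as large.

Record wing condition first, but keep males regardless of appearance. Cut near the hinge under brief CO₂, with equal exposure for both genotypes. Use about 30 males per genotype in each replicate, hold them at 25 °C, and count deaths at transfers every three days. For each replicate, your answer is the clipped control's Kaplan–Meier median minus the clipped knockdown's. Expect a smaller deficit to remain.

Also cross your RNAi to tinC-GAL4, which leaves wings normal. A similar deficit there supports a cardiac cause, which clipping alone cannot establish. Trapping has not been directly demonstrated, so keep some unclipped groups, note stuck flies, and see how much larger their deficit is.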